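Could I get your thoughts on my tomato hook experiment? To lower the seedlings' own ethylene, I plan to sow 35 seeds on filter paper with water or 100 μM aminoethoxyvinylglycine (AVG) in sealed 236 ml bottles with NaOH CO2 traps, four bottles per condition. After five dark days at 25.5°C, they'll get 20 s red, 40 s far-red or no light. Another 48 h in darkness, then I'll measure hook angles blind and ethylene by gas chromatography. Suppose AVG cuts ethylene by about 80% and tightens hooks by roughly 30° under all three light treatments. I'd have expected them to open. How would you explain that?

If blaming lowered ethylene proved wrong despite good controls, the hidden step would be AVG's specificity. Gas chromatography shows that ethylene fell, but cannot show that the fall caused the bending. AVG also inhibits other pyridoxal phosphate enzymes, including the tryptophan aminotransferases that supply auxin, and some inhibition is plausible at 100 μM. However, a hook needs auxin to maintain unequal growth across it, so an auxin shortage should tend to open it. That makes this side effect a poor explanation for 30° of tightening.

AVG could also delay development, leaving younger hooks that have not yet relaxed. This would require a substantial lag, which should show in germination times or seedling size. It is possible, but less persuasive if the seedlings are otherwise comparable.

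The weaker assumption is that ethylene must close hooks. That expectation comes largely from Arabidopsis and pea, whereas curvature depends on the relative growth of two flanks, whose responses can vary with species and dose. Here, 35 seedlings spend a week accumulating ethylene in a sealed bottle, so an 80% reduction could readily remove an active signal.

The likeliest explanation is that, over this concentration range, the seedlings' own ethylene restrains tomato hook curvature, and AVG releases that restraint. Similar tightening after red, far-red and darkness suggests that this action is largely independent of the phytochrome response. Adding ethylene back to AVG bottles should reopen the hooks and confirm it, provided the dose matches that measured in the water controls, since a large excess could act differently.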